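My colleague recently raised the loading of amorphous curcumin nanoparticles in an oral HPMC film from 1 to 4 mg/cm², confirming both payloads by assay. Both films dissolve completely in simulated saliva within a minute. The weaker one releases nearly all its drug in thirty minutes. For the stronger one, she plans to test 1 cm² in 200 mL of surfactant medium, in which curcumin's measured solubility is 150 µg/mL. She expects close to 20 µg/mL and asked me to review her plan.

Her estimate is reasonable, and she should run the test as planned. Raising the loading can reduce the mass released when amorphous particles sit for hours in a swollen gel. There, drug probably dissolves faster than it escapes and precipitates within the film. Her films are gone within a minute at either loading, so no lasting gel remains to confine the drug. The particles disperse and dissolve in the whole vessel.

The ordinary calculation therefore applies. Concentration equals payload × area × fraction released ÷ volume, and 4 mg/cm² × 1 cm² ÷ 200 mL gives 20 µg/mL at complete release. The medium can hold more than seven times that amount, so sink conditions are satisfied.

She should choose standards that bracket the expected concentrations, dilute samples into the linear range as she normally would, and sample frequently during the first half hour. Replicate pieces and her usual low-loading control will complete the run. I see no reason to change the polymer, and I have approved the plan.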